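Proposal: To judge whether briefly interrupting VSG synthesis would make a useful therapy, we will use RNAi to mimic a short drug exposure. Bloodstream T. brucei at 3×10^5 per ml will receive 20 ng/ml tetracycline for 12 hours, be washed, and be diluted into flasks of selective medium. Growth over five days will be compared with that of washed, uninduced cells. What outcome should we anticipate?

Review: Expect suppressed growth, but its duration may mislead you. You are equating the length of a treatment with the length of its effect. When more is given than the effect requires, enough may survive removal to extend the exposure unseen. Although 20 ng/ml looks modest, it is about ten times what VSG arrest needs. Carryover could lengthen the knockdown, so you would credit 12 hours with the damage done by a longer interruption and overrate the therapy. Whether washout actually fails at this dose is unknown.

I recommend doxycycline, reduced to the minimum that arrests fully. Around 300 pg/ml does so while allowing recovery, despite the drug's tighter binding. Tetracycline at its own working dose of about 2 ng/ml is reported to be less repeatable.

Using tetracycline-free serum, bracket that value with 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, and select the lowest matching full induction in all repeats. Wash in 20 ml and track VSG mRNA. Anticipate regrowth after about a day, possibly from a minority of cells.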